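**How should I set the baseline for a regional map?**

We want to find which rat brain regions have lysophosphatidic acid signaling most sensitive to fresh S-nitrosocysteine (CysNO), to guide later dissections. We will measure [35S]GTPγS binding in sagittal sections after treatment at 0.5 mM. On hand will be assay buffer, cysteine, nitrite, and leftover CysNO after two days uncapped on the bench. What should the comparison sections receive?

**Best answer**

The leftover is tempting because it seems to be your treatment minus the active ingredient. But losing one activity doesn't make a mixture inactive, and a blank that mimics the treatment eats into the measured effect. Virus particles stripped of their envelope protein, for instance, can stick nonspecifically to bacteria more than complete particles do, probably through other glycoproteins. Subtracting them understates specific capture.

Your leftover would be that blank. Fresh donor lowers this receptor's response, so a suppressed reference would make sensitive regions look unaffected or enhanced, and you could dissect the wrong ones.

CysNO left two days in light and air does suppress receptor-stimulated binding in these sections, almost completely. Decomposition products are the likely reason. Use untreated sections, and calculate for each region:

100 × (treated agonist − treated basal) / (untreated agonist − untreated basal)

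If you include the leftover, give it its own group, alongside pH-matched vehicle. Before choosing regions, check that their inhibition disappears with 1 mM reduced glutathione during labeling and recurs with a second fresh donor, such as S-nitrosoglutathione.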